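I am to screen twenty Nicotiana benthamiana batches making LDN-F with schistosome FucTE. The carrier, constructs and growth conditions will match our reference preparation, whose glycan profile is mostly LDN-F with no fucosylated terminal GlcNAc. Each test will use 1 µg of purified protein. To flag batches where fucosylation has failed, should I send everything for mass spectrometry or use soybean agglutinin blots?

Uneven carrier yield between leaves is the obvious worry, but loading equal purified protein deals with that.

What gives me pause is treating a disappearance as evidence of one product. That inflates the product if something else contributes much of the disappearance. With hybrid FucT9a something does: many antennae end in fucosylated GlcNAc, with no GalNAc for the lectin to bind, so a blank lane can hide a poor LDN-F yield.

Composition thus has to be measured for each enzyme, and for mine it already has been, on this carrier in this host. FucTE suppresses binding by making LDN-F. I'll run the lectin blots beside the usual unfucosylated control and flag batches that still bind strongly.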